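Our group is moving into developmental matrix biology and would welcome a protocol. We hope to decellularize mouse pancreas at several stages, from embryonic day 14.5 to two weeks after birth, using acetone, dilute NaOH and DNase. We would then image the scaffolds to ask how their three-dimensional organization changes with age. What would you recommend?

Your youngest samples will respond to the processing differently from your oldest. Embryonic and newborn mouse pancreas loses its shape and basement membrane continuity in these reagents, even with minimal alkali. You could easily mistake that damage for a developmental trend.

Prevent it by crosslinking at the outset with the carbodiimide EDC. Use 5 mM in 0.1 M MES, pH 4.7, for 5 minutes with agitation at room temperature. This retains native-like organization and leaves the cells extractable.

Embryonic organs then need 30 minutes in acetone, about 8 minutes in 10 mM NaOH, and 30 minutes with 500 U of DNase I at 37°C. For newborn organs, the corresponding times are 2 hours with one acetone change midway, about 20 minutes, and 2 hours. Separate all treatments with water rinses, and stop the NaOH at transparency. Adjust the times for older organs, comparing laminin, nuclei and E-cadherin with age-matched native tissue.

Crosslinking is crucial at day 14.5 and less important by two weeks, but apply it throughout so that every age receives the same pretreatment.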